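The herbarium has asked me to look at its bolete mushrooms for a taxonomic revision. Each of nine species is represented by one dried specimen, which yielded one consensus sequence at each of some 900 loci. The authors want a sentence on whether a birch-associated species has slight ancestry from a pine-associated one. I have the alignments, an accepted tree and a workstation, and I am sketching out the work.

One sequence per species gives limited information about population sizes, and consensus calling blends haplotypes. Those are suspected reasons why bpp can deliver opposite verdicts on slight introgression when the species list or the other modelled events change. A tidy triplet therefore won't settle this for me.

I need to vary both things. The nine-species runs go first, on the accepted tree and two random halves of the loci. Then I will look for strong gene flow elsewhere, remembering ancestors and sisters. I will add different triplets and sets of five or so that contain the affected lineages. The middle-sized and complete sets each get a model with that flow and a model lacking it.

My table will list the introgression probability φ, its interval and the Bayes factor for both directions. With a uniform prior, that factor is approximately 0.01/Posterior(φ<0.01), which I will cross-check using 0.001/Posterior(φ<0.001).

Only values consistently above 100, with all nine species too, earn a positive sentence. Any conflict gets written up as unresolved, and I will inspect the donor's and recipient's θ intervals. More specimens and phased data might help, though that is untested.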